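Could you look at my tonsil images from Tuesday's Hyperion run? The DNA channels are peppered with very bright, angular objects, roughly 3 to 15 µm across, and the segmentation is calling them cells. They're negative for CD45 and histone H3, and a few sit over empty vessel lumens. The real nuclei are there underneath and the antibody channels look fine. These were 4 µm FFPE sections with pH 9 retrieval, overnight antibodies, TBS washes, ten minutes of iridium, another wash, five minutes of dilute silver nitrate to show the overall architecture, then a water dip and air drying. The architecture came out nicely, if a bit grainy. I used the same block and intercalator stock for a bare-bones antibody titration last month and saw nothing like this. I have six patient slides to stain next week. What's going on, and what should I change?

The silver step is the likeliest culprit, and I'd leave it off the patient slides. Even dilute silver nitrate applied after iridium can form flakes containing both metals, which show up as false nuclei while the architecture still looks good. I can't see the images, but angular, histone-negative objects over empty lumens fit well. Chloride left from TBS may contribute, though the mechanism is uncertain.

Less likely are intercalator aggregates, since the stock worked last month, or buffer salts dried down with residual iridium after too brief a water dip.

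Here is what I'd do before next week:

1. Inspect an unablated area in brightfield. Deposits that are gray or darken in light suggest silver. If you recorded masses 107 and 109, overlay them on iridium and look for shared flakes.

2. Stain two spare tonsil sections identically, with and without silver, and acquire a small region of each. If only the silver section has objects, you have your answer.

3. If both have them, use a fresh intercalator aliquot, spin it before diluting, and filter your buffers. Finish with two brief rinses in fresh ultrapure water and dry promptly.

4. If you need architecture, try ruthenium tetroxide on tonsil first, at about 0.0005% for three minutes after iridium, followed by a water rinse. It is a volatile, toxic oxidizer, so use a fume hood. Otherwise, scale and average membrane and structural channels, such as CD45 and any collagen, vimentin or smooth muscle actin in your panel, and add an adjacent H&E.

Water washes, further dilution and applying silver first are all unproven fixes, and PBS contains chloride too. If silver is essential, compare spares given iridium alone, silver alone and both, washing with ultrapure water before silver and starting near 10 µM. Accept the combination only if flakes are absent and iridium still follows histone H3.

Tuesday's data should be recoverable, but dropping the silver channels leaves the false iridium signal in place. Segment on histone H3, or mask objects with high iridium and no histone, and either way exclude cells that they overlap. Hot pixel filters won't remove anything this large.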